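A cell biologist would naturally assume that a fluorescent control protein won't respond to an added transfer RNA whose codon its gene nearly lacks. Yet one threonine transfer RNA raises it, possibly by reading other codons, and dividing by that control hides the target gene's response.

Likewise, yeast researchers map DNA binding by attaching a cutting enzyme to a protein and dividing by the free enzyme's signal. A mutation that boosts the free enzyme makes intact binding look lost. Both effects disappear behind a rising reference.

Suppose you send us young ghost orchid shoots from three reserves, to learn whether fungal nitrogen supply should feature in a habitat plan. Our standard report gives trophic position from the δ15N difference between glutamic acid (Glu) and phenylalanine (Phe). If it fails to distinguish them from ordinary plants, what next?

Here the reference is Phe, and it happens to rise too. Limited measurements put it 11–20‰ above the fungus in such plants, with Glu almost unchanged. Subtraction makes the orchid look autotrophic, so your plan could overlook its nitrogen source.

Ask us for the individual values. Send several autotrophs from each orchid's 2 × 2 m plot, plus pure fungus or, as a rough substitute, heavily colonised roots. For each amino acid, we will calculate enrichment over the autotroph mean and over the fungus. Look for both to stand clearly above the autotrophs, with Phe showing the larger gain over the fungus.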